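A spectroscopist measuring the brain chemical GABA would naturally trust a clean fit. Yet if the model omits overlapping signals from large molecules, its GABA component can widen, probably swallowing them and overstating the amount present.

Likewise, some methods for estimating dengue prevalence assume that cases and non-cases each have the same blood-count distributions at every hospital. Estimates can run high, probably because other local differences get counted as disease. In both, an untested restriction apparently contaminates the answer.

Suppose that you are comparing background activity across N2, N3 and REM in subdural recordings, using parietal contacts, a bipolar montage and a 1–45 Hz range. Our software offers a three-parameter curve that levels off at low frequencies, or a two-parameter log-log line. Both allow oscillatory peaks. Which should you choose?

The line forbids curvature, and forbidden variation resurfaces in whatever is estimated. Here the spectrum's bend, or knee, is the overlooked signal, and slope collects the error, as GABA or prevalence seems to. N3's lower knee steepens the line, mimicking an exponent change.

Choose the curve. Exploratory evidence indicates that its exponent is nearly constant across these stages, whatever the slopes suggest.

1. Fit log10 P = b − log10(k + f^χ), allowing up to eight peaks, 1–12 Hz wide.
2. Compare it with the line by BIC in each stage, since R² can reach 0.99 for both.
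3. Report knee frequency, k^(1/χ), as the primary outcome, alongside both exponents.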